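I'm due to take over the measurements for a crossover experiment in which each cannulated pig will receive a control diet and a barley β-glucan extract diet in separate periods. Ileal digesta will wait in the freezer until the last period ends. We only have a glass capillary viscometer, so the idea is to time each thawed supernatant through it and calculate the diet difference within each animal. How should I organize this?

Using each pig as its own control deals with animal variation, but it does nothing about sample handling. At about 6% β-glucan from barley extract, twice-thawed pig ileal digesta gives a supernatant hardly thicker than the control. Heat both and the gap runs from severalfold to nearly a hundredfold. One pass through the capillary could give me a very precise reason to dismiss the extract too soon.

That pattern is known from readings at 20°C and 129 s⁻¹. My capillary won't hold a fixed shear rate, so I'll start with the same paired approach without counting on identical ratios.

1. In each period, I'll divide a few fresh samples from both diets. One half gets steps 2 to 5 at once, and the other gets them after normal storage.
2. I'll spin the digesta for 10 minutes at 12,000 × g.
3. I'll time the unheated supernatant at 20°C.
4. I'll hold it in a capped tube at 80°C for 10 minutes, bring it back to 20°C and time it again. This includes every control, because heat alone about doubles their viscosity. I should have a wider calibrated capillary ready for thick samples.
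5. I'll multiply flow time by the capillary constant and the sample density to get dynamic viscosity.
6. For each pig, I'll set heated extract against heated control, and unheated against unheated, allowing for period in the analysis.

Step 4 is the one most likely to change the answer. Still, a bigger number needn't be the truer one, since heat might be generating viscosity that was absent in the animal. The fresh halves give me a way to check. Both comparisons will go in my report, and I'll reserve the term gut viscosity for readings that agree with the fresh, unheated halves.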